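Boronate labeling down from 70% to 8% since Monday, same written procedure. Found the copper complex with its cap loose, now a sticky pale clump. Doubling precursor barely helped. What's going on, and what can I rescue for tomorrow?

Your copper complex has almost certainly taken up water and probably lost pyridine. It should be a free-flowing blue to violet solid, and extra precursor can't make up for inactive copper. Replace it, because drying won't reliably restore it.

For tomorrow, an unopened or borrowed bottle is easiest. Otherwise, use dry copper(II) triflate at your usual molar loading with pyridine, typically 20 µmol and 500 µmol respectively, freshly mixed in your anhydrous reaction solvent. You can also make the complex today by adding excess pyridine to copper(II) triflate in methanol, chilling, collecting the crystals and drying them briefly under vacuum. For human use, either substitution needs to go through your change control.

Your solid precursor should be fine if it was stored separately, but discard any solutions made with the bad copper. Open fresh solvent as well.

Before committing the full batch, label a small fluoride aliquot with the new copper and your normal precursor amount, then check by radio-TLC. A return to around 70% settles it. If it stays low, remake the eluent, use a new QMA cartridge, and check the drying and that the vial gets air. Warn whoever needs the dose that it depends on this test.

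Divide the replacement into single-use vials in a desiccator, so a loose cap only ever costs one run.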